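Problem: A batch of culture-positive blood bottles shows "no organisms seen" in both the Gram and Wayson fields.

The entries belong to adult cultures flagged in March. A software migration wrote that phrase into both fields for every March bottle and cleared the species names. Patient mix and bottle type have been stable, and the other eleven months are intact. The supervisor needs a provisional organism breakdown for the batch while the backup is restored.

Use the ordinary isolate mix. Multiply the batch size by each group's share of positive cultures in the intact months, and label the result provisional.

That calculation misleads when bottles enter a set because two real smears failed to reveal their contents. Yeasts slip past both stains far more readily than staphylococci and can make up about half of such isolates. Here the software labelled every March bottle, so visibility under the microscope played no part in forming the batch. No adjustment for staining is needed. Substitute the actual identifications once they are recovered.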